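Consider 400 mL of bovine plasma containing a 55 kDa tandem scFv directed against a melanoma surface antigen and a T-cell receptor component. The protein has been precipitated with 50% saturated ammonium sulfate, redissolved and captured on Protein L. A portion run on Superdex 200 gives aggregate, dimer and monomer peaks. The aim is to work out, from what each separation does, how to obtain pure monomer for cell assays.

Run the eluate through Protein G at pH 7.2, retain what does not bind, and inspect individual size-exclusion fractions before pooling.

The reasoning starts with carryover, which equals mass loaded multiplied by fraction retained. This much plasma holds grams of IgG, so even slight retention on Protein L could contribute milligrams. Protein G binds that IgG and lets an Fc-free product pass. Using ELISA, calculate removal as 1 − (IgG mass after / IgG mass before), and check product recovery too.

Next, sizing separates only species of sufficiently different size. Albumin–product complexes are larger than monomer and elute earlier, so discard the dimer shoulder. Bovine kappa chains of about 50 kDa coelute with monomer, so their summed absorbance can form one symmetrical peak.

Detection therefore requires another property. Silver-stain about 500 ng per fraction on nonreducing 8% gels and compare reduced samples: disulfide-linked light chains should fall to about 25 kDa while product stays near 55. Confirm albumin and product by blot, then pool the cleanest fractions. Evidence across constructs is thin, so let these checks guide you.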